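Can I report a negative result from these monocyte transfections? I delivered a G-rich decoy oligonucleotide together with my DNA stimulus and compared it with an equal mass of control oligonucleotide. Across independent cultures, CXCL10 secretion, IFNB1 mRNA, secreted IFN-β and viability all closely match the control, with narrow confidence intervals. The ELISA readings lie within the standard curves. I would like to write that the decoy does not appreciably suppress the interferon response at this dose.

**Best answer:** The usual approach is to take cytokine readings at face value, and its flaw is that CXCL10 can look normal during a global translational shutdown. That matters when interferon protein drops while its mRNA persists, as can happen with transfected G-rich DNA, and it calls for direct translation measurements. Your secreted IFN-β matches the control, so there is no such gap and your conclusion does not depend on CXCL10. Report the treated-to-control ratios with their confidence intervals, state the dose and sampling time, and keep your sentence as written.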